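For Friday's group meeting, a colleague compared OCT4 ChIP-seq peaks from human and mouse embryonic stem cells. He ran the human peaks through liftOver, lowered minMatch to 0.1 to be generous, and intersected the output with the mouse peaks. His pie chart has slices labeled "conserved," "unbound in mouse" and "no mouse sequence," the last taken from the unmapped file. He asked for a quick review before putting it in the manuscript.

The third slice is probably too large. His generous threshold helps partially covered peaks, but does nothing for regions left out of the chains. An aligner with different anchoring and filtering rules will find many of them, even if it places no more peaks overall.

He should keep his run and also look up every peak in an independent multispecies alignment, such as Ensembl EPO, using consistent assemblies. A single base aligned to mouse sequence counts as placement. Only peaks missed by both sources belong in the third slice, renamed "not alignable by either method." Rescued peaks join the other slices according to their overlap with mouse OCT4 peaks.

The slice could lose around half its members, but support for that amount is limited, so he must recount. Before redrawing, he should tabulate shared and source-specific placements, confirm that the shared ones coincide, inspect gene order around several rescues, and try a stricter base requirement. Until then, the accurate label is "not mapped by liftOver."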